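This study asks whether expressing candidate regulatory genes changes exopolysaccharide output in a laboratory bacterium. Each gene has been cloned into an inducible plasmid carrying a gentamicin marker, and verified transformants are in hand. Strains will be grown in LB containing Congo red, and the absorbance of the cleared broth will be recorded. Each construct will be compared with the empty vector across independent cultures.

**Eligible data.** Only runs in which assay cultures and controls lack gentamicin will be analyzed. This antibiotic can precipitate Congo red, and sedimented precipitate lowers absorbance just as polysaccharide binding does. Adjustment against a gentamicin-containing control will not be accepted, because it cannot restore the soluble dye and precipitation may differ when cells are present. True strain differences could be masked or distorted.

**Sample generation.** Overnights will be grown under selection, pelleted, and taken up in antibiotic-free LB. Every strain will begin at OD600 0.05 in LB with inducer and 40 µg/mL Congo red. Matching dye-free cultures and cell-free dye medium will stand alongside them, unshaken. At harvest, pellicles will be dispersed and samples cleared at 14,000 × g for five minutes. Absorbance will be measured at 490 nm with plain LB as the blank.

**Primary outcome.** Percent bound will equal 100 × [1 − (S − B)/C], with S denoting the sample, B the corresponding dye-free culture, and C the cell-free dye medium. Where growth differs, values will be normalized to biomass before comparison with the empty vector.

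**Medium validation.** The gentamicin exclusion rests on an unquantified observation in liquid LB. Before the main run, cell-free dye medium will therefore be incubated and centrifuged with and without gentamicin and each planned additive. The final formulation must produce no red pellet and no fall in supernatant absorbance.

**Plasmid retention.** Dispersed endpoint cultures will be plated on selective and nonselective agar, and retention will be reported as the first count divided by the second. Loss is expected to bias gene effects toward zero. If it is considerable or varies by strain, the experiment will be repeated with a shorter incubation, chromosomal constructs, or another marker whose antibiotic passes validation.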